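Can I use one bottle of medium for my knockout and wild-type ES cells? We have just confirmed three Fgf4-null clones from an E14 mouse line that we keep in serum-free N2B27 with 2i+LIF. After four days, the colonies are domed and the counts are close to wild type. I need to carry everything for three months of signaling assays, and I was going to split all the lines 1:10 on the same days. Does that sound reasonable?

Concluding from four days that the lines grow alike could leave you diluting your knockouts away a few weeks from now. Fgf4-null ES cells can proliferate severely more slowly in long-term serum-free 2i+LIF. You would expect the MEK inhibitor to make FGF4 irrelevant, but the slowdown occurs despite it, and the cause is unknown.

Make a second bottle containing your usual 2i+LIF plus 10% fetal bovine serum, and keep the knockouts in it on fibronectin, starting now. Switch cells to serum-free medium at least one day before each assay so that serum does not mask the signaling you want to measure. Your wild-type stock can stay as it is, though a control with matching serum exposure is useful.

Even with serum, 1:10 may be too thin. Divide the number harvested by the number seeded, and if that comes to five, for example, split no further than 1:5.

This is practical experience from one laboratory and one background, so track cumulative doublings. Sister wells with and without serum will show how your own clones respond.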